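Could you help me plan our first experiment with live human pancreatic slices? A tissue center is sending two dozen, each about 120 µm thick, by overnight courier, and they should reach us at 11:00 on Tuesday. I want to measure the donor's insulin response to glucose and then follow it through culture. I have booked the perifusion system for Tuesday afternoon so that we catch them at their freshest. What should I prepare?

Please rebook for Wednesday. Slices lose some glucose responsiveness for a while after cutting, and newly delivered ones perform about as badly. A few hours in buffer are unlikely to fix that. Tuesday's run would probably underestimate your donor and make every later result look too favorable. Give them about 24 hours of well-oxygenated culture, counted from delivery.

Before they come, coat 35 mm gas-permeable perfluorocarbon dishes with collagen and fibronectin. Avoid submerged transwells, where the tissue's center can run short of oxygen. Make up BrainPhys to 5.5 mM final glucose with 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. Include aprotinin and chymostatin, each at 10 µg/mL, and soybean trypsin inhibitor at 100 µg/mL.

On Tuesday, plate up to three slices per dish in 1 mL. Use a humidified 30 °C incubator with atmospheric oxygen, and arrange feeds every 8–12 hours.

On Wednesday at about 11:00, start 60–90 minutes of shaking in Krebs buffer with 3 mM glucose at 37 °C. Load three or four slices per chamber, then run that warm buffer through at 100 µL/min for 90 minutes. At around 14:00, begin one-minute fractions, applying 3 mM glucose, 16.7 mM glucose, low glucose again and finally 30 mM KCl.

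For analysis, divide the insulin in each fraction by the average basal value, and compare curve areas across this donor's time points. You want a settled baseline and obvious rises with glucose and KCl, though you may not see two phases. Keep an eye on absolute insulin, as basal leakage shrinks the index.

Recovery after shipping is inferred from limited evidence on cutting, and the ideal wait is unknown. If you can spare tissue, keep Tuesday's slot as well and compare consecutive slices across the two days, with Wednesday as your planned baseline.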